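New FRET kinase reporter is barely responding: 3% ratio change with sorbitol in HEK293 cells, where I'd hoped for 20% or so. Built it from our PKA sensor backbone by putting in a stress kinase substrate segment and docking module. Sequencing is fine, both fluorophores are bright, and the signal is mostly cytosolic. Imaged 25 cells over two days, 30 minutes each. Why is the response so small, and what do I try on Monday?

My first suspect is that the new substrate gets phosphorylated but doesn't close the sensor. If your backbone uses FHA1, as AKAR sensors do, it needs phosphothreonine and strongly prefers aspartate three residues downstream, which a native stress kinase segment may lack. Check that before Monday. The other candidates are weak kinase activation, then poor docking or linker geometry.

On Monday, treat transfected cells with vehicle, 300 mM sorbitol or 10 µg/mL anisomycin for 30 to 60 minutes. Blot for the activated kinase and run the reporter on a Phos-tag gel, probing for GFP. In parallel, image for a full hour with anisomycin, and run the original PKA sensor with forskolin to check the optics.

If the kinase stays off, fix the stimulus. If it's active but the reporter doesn't shift, move the docking module or change its spacing. For JNK1, try the site roughly 13 to 43 residues C-terminal to the docking motif, since upstream sites can be very slow. Within that range, flanking sequence tends to matter more than spacing. This may not hold in every sensor, so compare variants on Phos-tag. If the reporter shifts without a FRET change, fix the recognition motif, then try a long flexible linker such as EV or a circularly permuted acceptor. If it's already shifted at rest, serum starve for a few hours and choose dimmer cells.

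Make the nonphosphorylatable alanine control too, because sorbitol shrinks cells and could produce that 3% by itself. Should a round of redesign fail, an established JNK or p38 kinase translocation reporter is the quickest fallback.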